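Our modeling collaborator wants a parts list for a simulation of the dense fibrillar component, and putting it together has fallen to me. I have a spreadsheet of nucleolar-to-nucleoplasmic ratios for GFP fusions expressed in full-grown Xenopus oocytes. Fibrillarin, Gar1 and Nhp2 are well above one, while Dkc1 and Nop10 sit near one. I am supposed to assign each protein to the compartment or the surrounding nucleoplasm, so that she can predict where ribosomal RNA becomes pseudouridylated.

Her prediction depends on where I put Dkc1, because it is the catalytic subunit. Sorting by these ratios would place the enzyme in the nucleoplasm, away from its partners. But the spreadsheet tells me only whether newly made protein could join nucleoli that were already there. Endogenous Dkc1 and Nop10 may fill the available sites and hardly ever leave. That mechanism is plausible but unmeasured, so I should not supply exchange rates either.

I will list the three enriched proteins as residents and mark the other two ratios as unusable for estimating endogenous distribution. After checking that both fusions are intact and nuclear, I will inject the same mRNAs into one- or two-cell embryos, starting at 100–500 pg, with Gar1 as a control. After gastrulation I will measure background-subtracted ratios again. I expect Dkc1 to accumulate, while Nop10 remains an open question.

Embryo values can support membership, but they are not oocyte concentrations. If she needs those, we must measure the endogenous proteins. Meanwhile, I will ask her to keep the whole complex in the compartment.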